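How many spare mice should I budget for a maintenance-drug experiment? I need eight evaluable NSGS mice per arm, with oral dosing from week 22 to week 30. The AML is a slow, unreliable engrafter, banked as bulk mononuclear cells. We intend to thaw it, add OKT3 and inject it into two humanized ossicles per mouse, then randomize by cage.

Best answer: Before choosing a number, look at whether your losses would be random. You have a purge that probably finishes inside the recipient, combined with delivery to a site where it may finish badly. When tagged cells avoid clearance and can divide, a few survivors become a large population. Every animal given that preparation shares the risk, so spares may be lost along with the rest.

Your tagged cells are the patient's T cells. After direct ossicle injection of poorly engrafting AML, they can expand despite OKT3 and cause graft-versus-host disease within roughly three to six months. That could empty the cages before dosing, or produce weight loss that you mistake for drug toxicity. Not every lab sees this, so it needs checking with your sample.

Change the route before you fix the budget. With OKT3 alone, give 0.4–1.0 million cells intravenously after 15–30 minutes with 1 µg per million, leaving the antibody in. Established ossicles are colonized about as well this way, without irradiation. If you must inject locally, physically deplete T cells first.

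Run a small pilot with this same AML, following weight and monthly blood CD3, and measuring leukemia in the ossicles. Then divide eight by the fraction that both engraft and stay well to estimate your starting number per arm.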